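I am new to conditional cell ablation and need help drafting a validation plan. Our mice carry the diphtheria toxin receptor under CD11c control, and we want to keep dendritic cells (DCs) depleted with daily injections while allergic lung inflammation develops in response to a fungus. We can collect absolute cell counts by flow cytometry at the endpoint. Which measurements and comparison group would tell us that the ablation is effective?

Build the plan around separate counts of XCR1+ cDC1s, Mgl2+ cDC2s and CD64+ inflammatory DCs. In the Cd11c.DOG line, repeated toxin during Aspergillus allergy reduces the first two while the third exceeds control levels. Overall and CD11b+ DC counts consequently fail to drop, making effective ablation look useless. Whether other lines share this behaviour is unsettled, and the separate counts will tell you about yours.

Use MHCII, CD11c, CD11b, XCR1, Mgl2 and CD64 as your core stains. Set macrophages aside with MerTK and Siglec-F, since a CD64 dump channel would also swallow the increasing DCs. Your comparison group should be wild-type animals on identical challenge and injection schedules. Display absolute numbers and frequencies for each population along with the totals.

For evidence of toxin activity, look for reduced cDC1s, plasmacytoid DCs and alveolar macrophages. Surviving interstitial macrophages are expected.

Troubleshoot the toxin, its administration and the genotypes if cDC1s and alveolar macrophages are undiminished. Where conventional subsets are down, accept the ablation, and describe any CD64+ increase together with those losses.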